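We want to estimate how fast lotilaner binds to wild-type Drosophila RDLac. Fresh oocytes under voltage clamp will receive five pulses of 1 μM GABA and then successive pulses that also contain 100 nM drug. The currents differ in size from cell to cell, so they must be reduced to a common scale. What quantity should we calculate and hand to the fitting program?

Each peak scales with receptor number, so dividing by the cell's fifth baseline peak cancels expression: R(n) = peak in drug pulse n / baseline peak.

Simple accumulating block gives R(n) = 1 − b(n), where b is the blocked fraction, so R cannot exceed 1. Yet lotilaner here averages R(1) ≈ 1.3 and R(2) ≈ 0.7, for reasons still unknown. Pooling gives (1.3 + 0.7)/2 = 1, erasing both effects.

Therefore record without preincubation, average each R(n) separately across about ten cells, and fit a model that permits an initial rise.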